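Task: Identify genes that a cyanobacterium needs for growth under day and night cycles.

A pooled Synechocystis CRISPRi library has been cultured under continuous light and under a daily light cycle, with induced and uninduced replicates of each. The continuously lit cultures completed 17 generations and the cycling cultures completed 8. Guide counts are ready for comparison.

A quick per-generation comparison may label ordinary housekeeping genes as night-specific. Once a guide has bottomed out in both regimes, the smaller divisor roughly doubles its apparent cost. A linear generation covariate shares this weakness.

To diagnose the problem, smooth a scatterplot of continuous-light against cycling log2 fold changes. Simple scaling is safe if the trend is straight with slope 17/8.

Otherwise, express well-covered guides as strain doublings, n = m + log2((x + 0.5)/b). Here m is culture generations, x is induced counts per million, and b is the matching uninduced mean. Run cyclic LOESS on the induced samples from both regimes together to obtain n*. Recover counts through b × 2^(n* − m), rounding after rescaling to the original depth. Leave uninduced samples alone.

Redraw the plot before testing DESeq2's regime-by-exposure interaction. Use generations of induction as exposure if the slope matches 17/8, but use induction status if it is about one.

Interactions should center on zero at all depletion levels. The procedure lacks benchmarking and can remove true global differences, so verify candidates in pure culture and match generations next time.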